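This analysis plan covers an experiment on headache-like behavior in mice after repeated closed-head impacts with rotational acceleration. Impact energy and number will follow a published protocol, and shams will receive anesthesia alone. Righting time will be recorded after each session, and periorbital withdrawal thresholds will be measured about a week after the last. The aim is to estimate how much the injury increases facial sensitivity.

A few millimeters can decide whether allodynia appears: impacts over bregma can lower thresholds, while identical impacts about 5 mm forward may leave them near sham. Righting is delayed either way, so matching energy, count and righting time will not validate our model. We will align heads to bregma by external landmarks and confirm contact with piston ink. Because supporting evidence is limited, we will first pilot sham, bregma and any alternative site at equal energy, fit threshold = sham mean + site effect, and estimate the between-site difference with a confidence interval.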